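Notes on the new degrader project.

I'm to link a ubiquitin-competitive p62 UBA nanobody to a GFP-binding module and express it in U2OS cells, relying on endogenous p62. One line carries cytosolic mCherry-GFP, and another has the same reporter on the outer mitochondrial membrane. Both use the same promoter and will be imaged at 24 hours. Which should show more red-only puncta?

My instinct says the small, accessible cargo. But I'm grabbing a machine that depends on self-assembly, and assuming that it stays assembled. A binder can undo assembly without occupying the domain responsible, and the job then gets done only where something else brings the subunits together.

Autophagic capture needs many LC3-interacting motifs close together. A coated mitochondrion can gather them by recruiting many receptors, whereas a lone reporter depends on p62's own oligomers. So I suspect that the mitochondria will win, and a blank cytosolic line could make me discard a usable degrader.

One UBA nanobody behaves this way. It disrupts oligomers despite an intact PB1 domain, and its degrader clears mitochondria but spares soluble reporter. Neither the mechanism nor the density threshold is known, so I must test ours. I'll add excess nanobody to purified p62 and see whether full-length protein moves from the size-exclusion void towards K7A/D69A. Both lines will also get p62 fused directly to the GFP binder. If only that fusion clears soluble reporter and our nanobody causes the shift, I'll seek an oligomer-preserving binder for cytosolic targets.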